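Weak signal from formaldehyde-fixed nuclei is easily blamed entirely on fixation when mapping accessible DNA. Yet part of the loss comes from using the reaction temperature meant for unfixed nuclei. More heat improves fixed samples' signal at gene starts, possibly because crosslinks protect them.

Gene-finding software also suffers from inherited defaults. Training examples customarily include long margins of neighbouring DNA, which can, for unknown reasons, impair one program and hardly affect another. In each case, apparent quality depends on how well the default fits.

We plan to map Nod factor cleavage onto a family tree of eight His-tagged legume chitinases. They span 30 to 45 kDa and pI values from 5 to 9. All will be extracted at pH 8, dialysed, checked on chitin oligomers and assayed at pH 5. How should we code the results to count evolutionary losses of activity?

Diverse proteins will share one procedure, so some zeros may only record a poor fit.

| Case | Default | At risk |
|---|---|---|
| DNA mapping | Temperature | Fixed nuclei |
| Gene finding | Margin length | The sensitive program |
| Chitinases | Preparation and assay pH | Basic enzymes |

False zeros could create losses that never occurred. At least one basic chitinase cuts oligomers under this routine while its Nod factor activity stays hidden, probably because of assay pH or instability. With no single culprit known, change preparation and assay together.

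Code negatives as unresolved until retested. Extract well away from the pI, using pH 7.5 for values near 9. Immediately add one volume of glycerol to the eluate and neutralise it. Assay fresh at pH 7.0, with 0.25 µg/mL enzyme and 60 µM Nod factor, relying on dilution rather than dialysis to reduce the imidazole. Code any enzyme that then cleaves as active.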